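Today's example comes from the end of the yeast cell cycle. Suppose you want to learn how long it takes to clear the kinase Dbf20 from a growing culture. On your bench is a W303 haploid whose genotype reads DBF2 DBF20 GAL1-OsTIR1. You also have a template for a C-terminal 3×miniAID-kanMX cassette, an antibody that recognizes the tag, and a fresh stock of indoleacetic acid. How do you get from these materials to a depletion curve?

Begin by asking what keeps the cell alive if the tag damages its target. That question matters when a weakened protein is the only source of an essential activity. If you tag dbf2-2 at its C terminus in dbf20Δ cells, they die without any galactose or auxin, whether you use three miniAID repeats or one. For that strain, you first introduce CDC14-TAB6-1, which partly bypasses the downstream release of Cdc14. The three-repeat strain then grows, and induction still stops it.

Now read our genotype. DBF2 is wild type, and we are leaving it alone. These cells would survive losing Dbf20 altogether, so a tag on Dbf20 cannot deprive them of the essential activity. We can tag directly.

First, amplify the cassette with homology arms that place it in frame just before the DBF20 stop codon. Transform the cells, let them recover in YPD, and select on YPD with G418.

Second, purify several colonies. Check both integration junctions by PCR, sequence across the fusion, and confirm that a blot shows a tagged protein of the expected size. Freeze independent clones with their full genotypes.

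Third, spot those clones beside their untagged parent at 30°C. Use YPD, and medium containing 2% raffinose and 1% galactose with and without 0.1–0.25 mM auxin. Expect growth on all three, because Dbf2 is still working. These plates check the health of your strain, but they cannot tell you whether Dbf20 is degraded.

Fourth, grow a liquid culture in raffinose at 30°C and add galactose to induce OsTIR1. Split the culture, giving auxin to one half and solvent to the other. Collect a starting sample and then samples at regular intervals.

Finally, blot for the tag, normalize each band to a loading control, and plot the fraction remaining against time. Read the clearance time from that curve.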